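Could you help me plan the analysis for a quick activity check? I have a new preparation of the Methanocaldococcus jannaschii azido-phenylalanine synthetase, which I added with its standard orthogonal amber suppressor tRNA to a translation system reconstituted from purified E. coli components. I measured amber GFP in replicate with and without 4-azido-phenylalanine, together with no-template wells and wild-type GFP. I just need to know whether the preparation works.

The standard test compares fluorescence with and without analogue, and it can mislead when an extract's own enzymes load that analogue onto the suppressor. This apparently happens with the E. coli tyrosine tRNA in tobacco BY-2 lysate. Your system contains no extract, only defined E. coli components to which your archaeal tRNA is orthogonal, so use the standard test. Subtract the no-template reading, divide both amber signals by wild-type GFP, and compare them. A clear, reproducible rise with analogue indicates that your preparation works.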